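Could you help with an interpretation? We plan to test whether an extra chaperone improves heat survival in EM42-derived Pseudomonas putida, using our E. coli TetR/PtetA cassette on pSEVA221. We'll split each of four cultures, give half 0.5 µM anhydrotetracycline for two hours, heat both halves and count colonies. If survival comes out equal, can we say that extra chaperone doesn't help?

Your negative control contains everything except an added trigger. Such systems can keep running, particularly in new surroundings. A Toxoplasma strain that needs added uracil in culture still multiplies slowly in immunodeficient mice, probably by scavenging traces. If your untreated cells already make the chaperone, both halves could be protected, and you would dismiss a real benefit.

So equal survival wouldn't settle it. Although regulated in E. coli, this cassette can be nearly fully on in your lineage without inducer. The reason is unknown, and Tet performance differs between labs, so check with GFP in your exact cassette and backbone. Compare induced, uninduced and empty-vector cells by cytometry in both hosts over two hours. Overlapping bright peaks would mean that your comparison was on against on. In that case, judge survival against an empty-vector strain given the same inducer.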